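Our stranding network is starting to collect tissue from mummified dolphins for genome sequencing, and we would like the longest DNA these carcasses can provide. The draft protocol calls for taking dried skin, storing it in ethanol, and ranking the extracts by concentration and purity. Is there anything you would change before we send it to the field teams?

Have the teams bag deep back muscle and freeze it at −20 °C with no ethanol, collecting enough for several extractions because it often yields little. Skin generally wins on amount and purity, but in mummified animals its DNA can be more fragmented, probably from exposure. Your ranking would hide that, since concentration does not predict integrity. Rank by fragment size on electrophoresis, then confirm that quantity and purity suffice. The evidence is limited and differs between labs, so keep collecting skin in ethanol and compare the tissues on your own first carcasses.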